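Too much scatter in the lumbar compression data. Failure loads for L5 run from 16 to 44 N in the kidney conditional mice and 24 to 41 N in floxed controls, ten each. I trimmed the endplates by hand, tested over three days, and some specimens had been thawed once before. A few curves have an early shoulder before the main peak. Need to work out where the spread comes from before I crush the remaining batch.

My best bet is uneven hand trimming, since an early shoulder suggests one edge loading first. Before crushing more, I'll check these in order:

1. I'll compare shouldered curves with specimen heights and any photographs. If they cluster at low loads, I need parallel cuts from a jig and diamond saw, a self-aligning platen and about 1 N preload.
2. I'll plot load against body weight, sex and any microCT bone area. The wider knockout range could reflect size or variable deletion, so I'll scan the remainder first. If the scans show wedged or fused vertebrae and my driver is γGT-Cre, I'll test spine DNA for excision, since it can recombine there even when long bone is negative.
3. I'll sort by day and thaw history, though one extra thaw usually matters little, then standardize hydration and speed and mix genotypes across sessions.

Next I'll practice on six spare vertebrae. If shoulders persist, I'll cap the ends with thin PMMA and analyze that batch separately.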